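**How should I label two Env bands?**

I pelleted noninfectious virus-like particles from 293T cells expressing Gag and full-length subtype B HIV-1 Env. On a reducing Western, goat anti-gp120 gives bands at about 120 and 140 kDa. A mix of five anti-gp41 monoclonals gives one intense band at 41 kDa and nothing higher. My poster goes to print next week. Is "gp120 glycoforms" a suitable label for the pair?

Pooled anti-gp41 antibodies can stain free gp41 intensely while missing uncleaved gp160, which can migrate near 140 kDa. Label your bands "gp120" and "putative gp160" for now.

Evidence for this behavior is limited, so test your strain. Probe with 2F5, against the membrane-proximal external region, at 2 µg/ml, after confirming that its epitope is present. Include known gp160 and Env-free particles. Even faint specific staining of only the upper band supports precursor, while a blank counts only if comparable control gp160 shows. Back this up with PNGase F digestion and lectin blots.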